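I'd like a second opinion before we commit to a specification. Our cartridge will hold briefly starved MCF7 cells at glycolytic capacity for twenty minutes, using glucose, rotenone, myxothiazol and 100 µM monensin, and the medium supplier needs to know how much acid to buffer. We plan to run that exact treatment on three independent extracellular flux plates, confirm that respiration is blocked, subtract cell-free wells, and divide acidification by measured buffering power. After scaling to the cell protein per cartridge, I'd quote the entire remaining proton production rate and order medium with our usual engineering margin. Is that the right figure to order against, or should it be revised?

Is all the remaining acidification from glycolysis? Respiratory carbon dioxide is the usual extra source. Rotenone and myxothiazol should remove nearly all of it, and you will confirm the block. Cell-free wells cover drift and chemical background.

What about monensin itself? It exchanges sodium for protons, so at 100 µM it could move some acid out of cells without matching lactate. Would I subtract that? I would if I were reporting a pure glycolytic rate. But your buffer has to absorb protons from any source, and the cartridge gets the same dose. Subtracting them would understate the load.

Could the plates miss acid that the cartridge will see? Carbon dioxide can escape from a plate, but little is being made, and lactic acid is not volatile. Could this much monensin injure cells and hold the rate below true capacity? It might, but the same cells under the same treatment should respond similarly in the cartridge. Could falling pH slow glycolysis in the weakly buffered plate? Readings are brief and the medium is remixed between them, so I expect little effect.

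Does the conversion hold? Acidification rate divided by buffering power, expressed as pH change per amount of protons, gives proton production rate. Scaling by protein is reasonable for the same cells, and three independent plates will show the spread.

I am fairly confident that the entire remaining rate is the right figure. Sum it over the twenty minutes of treatment, scale it to cartridge protein, and order with your usual margin.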